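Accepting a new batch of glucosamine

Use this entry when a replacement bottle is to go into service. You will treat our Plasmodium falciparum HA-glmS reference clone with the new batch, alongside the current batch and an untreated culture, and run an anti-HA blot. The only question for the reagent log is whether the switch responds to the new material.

A 3′ HA-glmS cassette can lift expression before treatment, and at pfut in 3D7 trophozoites it more than doubles it. When you want to know how far a protein falls below normal, you therefore need the untagged parent and an antibody to the native protein. This log entry asks only whether the switch responds. A drop within the clone answers that wherever its baseline lies, so the ordinary anti-HA comparison is sufficient.

1. Prepare both glucosamine stocks in the same way. Differences in concentration or pH could otherwise be mistaken for differences between batches.

2. Split one synchronised culture into three flasks at equal parasitaemia and haematocrit. A shared source gives every flask the same starting expression.

3. Add the new batch to one flask and the current batch to another, each at 5 mM, and leave the third untreated. The current batch shows whether the assay is working, while the untreated flask supplies the reference.

4. Maintain the cultures for the clone's usual treatment period, replacing glucosamine with each medium change. Existing protein needs time to turn over or be diluted by growth.

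5. Examine smears and harvest matching stages. Protein abundance varies through the cycle, so a stage difference can imitate a response.

6. Blot for HA and tubulin, keeping exposures within the linear range. Dividing HA by tubulin corrects for unequal loading.

7. Divide each treated value by the untreated value. Record this as the fraction of the untreated tagged clone, so that later readers know what was compared.

8. Make the decision from these lanes. If neither batch lowers the signal, repeat with fresh stocks and culture. If only the current batch does, set the new bottle aside. If both give a clear, similar drop, log the switch as responsive and put the new bottle into use.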